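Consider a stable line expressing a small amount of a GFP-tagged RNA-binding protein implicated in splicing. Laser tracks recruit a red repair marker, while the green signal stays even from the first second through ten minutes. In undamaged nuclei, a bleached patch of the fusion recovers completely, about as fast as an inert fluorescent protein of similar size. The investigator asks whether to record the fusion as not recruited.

A blank track can mislead when a protein is largely tied up in its everyday work. A scarce splicing factor held in spliceosomes may have too few spare molecules to form a stripe, and higher expression or brief inhibition of transcription or splicing may then uncover one.

Here, however, the bleached patch refills completely at the pace of an inert protein. The fusion is already mostly free, so there is little for an inhibitor to release. The ordinary analysis applies.

Subtract background from each frame. Divide track intensity by its value before damage, then divide that ratio by the corresponding ratio for the whole nucleus. Treat undamaged regions the same way to establish the noise band around one, and check that GFP alone stays within it. Values above the band indicate recruitment, and values below it indicate exclusion.

The red marker confirms damage, and early imaging makes a missed pulse unlikely. If the fusion stays inside the band, report no detectable recruitment at this dose over these ten minutes.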